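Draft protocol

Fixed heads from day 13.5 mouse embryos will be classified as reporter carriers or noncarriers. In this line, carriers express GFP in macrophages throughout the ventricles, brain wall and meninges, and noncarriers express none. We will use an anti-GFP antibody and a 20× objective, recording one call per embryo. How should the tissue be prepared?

Comments

Some targets lie exposed to processing liquids, which can carry off anything loosely bound, much as enzymes leach from mineral particles after weak crosslinking. Cryosections indeed lose and displace ventricular surface macrophages, so measuring their density calls for thick slices re-embedded in agarose.

That loss matters only if the answer depends on those cells. Here, a carrier stripped of every surface macrophage still has green cells within its wall, and a noncarrier has none to redistribute. Ordinary cryosections will give the right call.

1. Cryoprotect the heads in 30% sucrose and freeze them.
2. Collect 20 µm sections on slides and stain for GFP as usual.
3. Score embryos with labelled macrophages as carriers.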